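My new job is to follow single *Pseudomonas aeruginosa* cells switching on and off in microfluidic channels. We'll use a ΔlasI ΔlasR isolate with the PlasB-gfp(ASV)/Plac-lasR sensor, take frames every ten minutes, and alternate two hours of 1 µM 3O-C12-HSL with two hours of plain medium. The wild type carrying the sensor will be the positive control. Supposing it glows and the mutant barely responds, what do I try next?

My instinct would be to add more signal, but the control has something the test strain lacks: a native copy of the gene that the plasmid is meant to supply. Wherever such a backup exists, it can hide an imported part that doesn't work in its new surroundings.

A bright wild type could be running wholly on chromosomal LasR. Plac-lasR can contribute no detectable activity in this organism, probably because the lac promoter is poorly active, even without LacI. I might spend weeks blaming delivery through the tubing when the cells have nothing to detect the signal with. Labs disagree on how these constructs behave, so I need a direct test.

First, then, I'll give sensor-carrying ΔlasI and double-mutant cells either solvent or 1 µM signal for six uninterrupted hours. If only ΔlasI responds, I'll adopt it and leave chromosomal lasR alone.

Next I'll question the other imported part, the tag. With a GFP(ASV) half-life that can reach about six hours, my pulses would blur together. I'll move induced cells into nutrient-free, signal-free buffer and fit an exponential decay plus background. Until I've timed the response in the channels, I'll allow at least six hours on and roughly fourteen off.

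Only then will I revisit concentration, as 1 µM needn't be saturating. I'll cover 1 nM to at least 10 µM in log steps, verify a plateau, and put extra doses near the half-maximal point.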